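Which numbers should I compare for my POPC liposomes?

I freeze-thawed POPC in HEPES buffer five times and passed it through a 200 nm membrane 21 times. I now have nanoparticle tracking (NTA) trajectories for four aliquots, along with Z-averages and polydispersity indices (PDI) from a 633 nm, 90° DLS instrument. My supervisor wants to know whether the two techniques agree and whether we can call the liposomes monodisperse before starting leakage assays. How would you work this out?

Compare the Z-average and PDI with the mean and relative variance of the NTA distribution, keeping that distribution weighted by number.

You may be advised to multiply it first by the thin-shell intensity factor, d⁴[sin(qd/2)/(qd/2)]², with d the diameter and q the scattering vector. That could give your supervisor the wrong answer. The resulting relative variance is typically only about three-fifths of the PDI, so liposomes with a PDI near 0.2 can sometimes slip beneath the usual monodispersity limit of 0.1. The means generally match no better. A plausible explanation is that your optics make the factor favour sizes around 225 nm while discounting small vesicles and nearly erasing those around 350 nm.

For each aliquot, fit the trajectories by iterative maximum likelihood. Give all size bins equal probability initially. In each round, share every track among the bins in proportion to the current bin probability times that track's likelihood at that size, then sum and normalise the shares. Stop once chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%. Simply assigning one diameter per track usually broadens the answer. A forced lognormal usually narrows it, so use one only if its likelihood is similar.

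Next, turn the fitted counts into fractions, pᵢ = Nᵢ/ΣNᵢ. The mean, m = Σpᵢdᵢ, usually comes to 80–100% of the Z-average, though it can drop to 60–75% when PDI is close to 0.3. The relative variance, RV = Σpᵢ(dᵢ − m)²/m², usually lands within 0.05 above or below the PDI. If yours are much further apart, look for aggregates and test both machines with monodisperse beads.

Show all four aliquots, marking NTA as number-weighted and DLS as intensity-weighted, and say "monodisperse" only if RV and PDI both justify it. The ranges are rough guides from limited evidence, so confirm them on fresh preparations.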